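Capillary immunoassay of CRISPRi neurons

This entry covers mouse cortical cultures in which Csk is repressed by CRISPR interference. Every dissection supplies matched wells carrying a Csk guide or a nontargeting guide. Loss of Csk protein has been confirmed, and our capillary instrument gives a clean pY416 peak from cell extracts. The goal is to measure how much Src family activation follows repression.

1. Plan to isolate surface-associated kinase. Csk works at the plasma membrane, so unaffected internal kinase can mask the response in whole extracts on any instrument.
2. Label intact neurons with 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C to tag surface proteins. Quench twice with 50 mM glycine in PBS.
3. Extract in cold Tris-buffered saline containing 1% Triton X-100 and protease and phosphatase inhibitors. Omit SDS, because the unlabeled kinases must stay attached to their labeled partners.
4. Clear the extract and reserve input for comparison. Bind the remainder to streptavidin beads for one hour at 4°C, wash, and heat in instrument-compatible denaturing buffer to release the kinases.
5. Run constant proportions of eluate and input together within the linear range, so peak areas are comparable.
6. Divide eluate pY416 area by input area, then divide by the matched control's ratio. Test these values against one across dissections.
7. Report both areas too, because cell-wide activation can leave the ratio unchanged.

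Support comes only from shRNA and conventional blots, so pilot this version with a no-biotin control.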